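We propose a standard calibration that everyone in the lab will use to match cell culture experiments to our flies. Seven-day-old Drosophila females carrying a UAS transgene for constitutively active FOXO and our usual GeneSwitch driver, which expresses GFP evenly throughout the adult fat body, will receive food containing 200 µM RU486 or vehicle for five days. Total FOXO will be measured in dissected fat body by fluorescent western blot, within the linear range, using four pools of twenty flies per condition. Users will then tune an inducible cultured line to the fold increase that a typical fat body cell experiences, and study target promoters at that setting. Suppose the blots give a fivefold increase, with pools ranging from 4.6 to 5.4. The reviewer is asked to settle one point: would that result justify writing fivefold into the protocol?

Let's start with what the blot establishes. It is in the linear range and the pools agree, so we can trust a roughly fivefold rise in the lysate. But each pool averages thousands of cells. Assuming equal baselines, we would get fivefold if every cell rose fivefold, and also if a quarter rose seventeenfold while the rest stayed unchanged. Agreement among pools can't separate those cases.

Do we have grounds to assume uniformity? The food is also the dosing device, so flies that eat less get less RU486, and pooling hides that. Five days of feeding should smooth out meal differences, though, and the vehicle control covers the solvent. The even GFP is more reassuring, because it shows that the driver can reach the whole tissue.

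However, GFP is close to an inert passenger, and active FOXO is not. It restrains translation and growth, remodels fat body metabolism and can stress cells. Over five days it could change the driver's output, its own accumulation, or how much protein each cell contributes to the lysate. Even GFP therefore doesn't establish even FOXO. We haven't shown that expression is patchy, but it is a real risk to a claim about the typical cell.

We also have to ask what we are dividing by. Endogenous FOXO is partly held in the cytoplasm by insulin signalling, while the added protein escapes that control. The serum or insulin that keeps a culture growing also suppresses its endogenous FOXO, and the line may start with a different amount. Fivefold total protein could thus mean quite different doses at the promoters in the two systems.

So no, I'm confident this result alone justifies only a fivefold tissue average. Before making it the lab standard, we should immunostain FOXO in induced and vehicle fat bodies at day five and measure it cell by cell across several flies. We should then tune the culture to the measured nuclear levels, using a single setting only if the cells cluster around one value.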